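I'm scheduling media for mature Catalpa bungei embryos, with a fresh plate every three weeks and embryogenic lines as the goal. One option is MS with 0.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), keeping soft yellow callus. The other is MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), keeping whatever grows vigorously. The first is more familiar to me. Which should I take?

The usual fear with a woody plant is browning from sitting too long on spent medium, but your regular transfers address that. More important is that your preference rests on experience with other material. A familiar procedure and its signs of success can both fail to carry over, so direct knowledge of the species should outweigh them.

In this species, your first medium gives mature embryos brown callus that dies despite subculture. The explanation isn't known. You would wait for yellow tissue and probably finish with no lines.

Take the second, which gives green callus on a little over half the explants, at least in the one genotype documented. Start in darkness and stay at 1.5 mg/L BA, as 2.0 adds browning with no real gain. Select specifically for green, compact callus, although it won't look embryogenic yet. Give it 16-hour days on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. In that genotype, embryogenic tissue doesn't form on DKW, so move the yellow-green pieces back to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.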